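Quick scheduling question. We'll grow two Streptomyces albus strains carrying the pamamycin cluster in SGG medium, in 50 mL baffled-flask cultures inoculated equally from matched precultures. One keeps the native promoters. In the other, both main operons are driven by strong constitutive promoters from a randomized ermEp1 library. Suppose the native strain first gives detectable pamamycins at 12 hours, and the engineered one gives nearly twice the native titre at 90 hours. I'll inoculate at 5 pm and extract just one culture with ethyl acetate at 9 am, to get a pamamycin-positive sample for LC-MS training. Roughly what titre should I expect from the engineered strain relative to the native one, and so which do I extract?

From 5 pm to 9 am gives us 16 hours, only four hours beyond the native strain's first detectable product. The twofold advantage belongs to 90 hours and sums several days of synthesis. We could carry it back to the first morning only if both production curves had the same shape, and a strain that starts later but produces for longer could reach that same endpoint.

Medium, flasks and inocula are matched, so those should not separate them. Ethyl acetate should recover pamamycins similarly from both, and a different mixture of homologues would hardly matter for training. Constitutive transcription does argue for an early start, but product also needs acyl-CoA precursors and balanced amounts of enzymes from both operons. Promoters described as strong need not outperform the native ones in young mycelium.

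The strains also differ in how they came to exist. The engineered one was recovered from a randomized library while expressing a pathway whose product can inhibit its host. Clones that made a lot during early growth would have been at a disadvantage, so recovery could have favoured ones that produce mainly once biomass is established. Replacing the promoters also uncouples synthesis from its native coordination with self-resistance, which could slow early growth despite equal inoculation. Neither effect is demonstrated here, but both would hurt at 16 hours while remaining hidden in a good final titre.

For the native strain, we have detection before our harvest time. Its titre will probably be low, but we only need a recognizable LC-MS signal.

Let's extract the native strain, which I am fairly confident will be positive. At 16 hours, my best guess is that the engineered strain gives less than the native titre, perhaps half or less, with a risk of nothing detectable. That ratio is uncertain because we have no early measurement for it.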